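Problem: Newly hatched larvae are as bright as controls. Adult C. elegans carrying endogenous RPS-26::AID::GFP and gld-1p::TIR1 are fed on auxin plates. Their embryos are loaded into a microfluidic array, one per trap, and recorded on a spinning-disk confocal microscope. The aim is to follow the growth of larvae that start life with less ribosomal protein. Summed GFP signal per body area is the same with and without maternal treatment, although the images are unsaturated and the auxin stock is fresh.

Likely cause: The promoter driving TIR1 is unsuitable. With *gld-1p*, hatchling RPS-26 can stay normal even at 1 mM auxin (IAA), so stronger plates or different confocal settings are unlikely to help. This promoter acts mainly in the distal germline. Later synthesis in oocytes might replace the lost protein, but the explanation is unsettled.

Remedy:

1. Replace the driver with *sun-1p::TIR1*, which is active in the germline and early embryo. Make both driver and tagged gene homozygous. The ubiquitous *eft-3p* also lowers hatchling levels, but it targets the mother's soma too.
2. Grow mothers without auxin to L4, then give them 24 hours on 250 µM IAA at 25°C. Keep untreated mothers of the same strain, because the tag slightly reduces body size.
3. Load 1.5- to 2-fold embryos singly. Supply abundant food in auxin-free medium and record every 10 minutes, aiming for about 100 animals per condition over three runs.
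4. At hatching, divide background-subtracted fluorescence by body area and normalize to controls. Aim for a 10-15% drop, and only now adjust the dose around 250 µM.
5. Calculate volume V from straightened outlines, assuming rotational symmetry. Make sure the traps do not flatten the larvae. Apply a three-point median filter and fit ln V against time by robust regression over roughly 2.5-6 hours after hatching. The slope is the specific growth rate.

Confirming the fix: Dimmer hatchlings should tend to grow more slowly, and brightness and growth should largely recover together during L1. A late measurement can therefore miss a real effect.

Limits: The evidence against *gld-1p* is thin and covers one protein, so run the old and new strains side by side if in doubt. With *sun-1p*, you cannot separate reduced maternal loading from degradation in the embryo.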